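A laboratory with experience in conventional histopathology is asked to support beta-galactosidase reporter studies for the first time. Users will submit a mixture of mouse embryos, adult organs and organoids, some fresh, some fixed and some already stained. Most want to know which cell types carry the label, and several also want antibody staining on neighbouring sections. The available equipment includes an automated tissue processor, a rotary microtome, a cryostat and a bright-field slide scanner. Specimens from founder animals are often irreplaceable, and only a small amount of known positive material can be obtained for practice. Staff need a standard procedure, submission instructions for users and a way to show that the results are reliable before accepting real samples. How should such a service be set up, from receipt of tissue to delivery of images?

I would make lightly fixed cryosections the default, because they allow X-gal and antibody staining on neighbouring sections. Wax processing destroys the enzyme, so reserve it for specimens already stained.

1. Require advance booking and a form covering genotype, age, reporter localisation, fixation history, orientation and antibodies. Ask for matched reporter-negative tissue, with fresh samples delivered immediately on ice and never placed in routine formalin.

2. On receipt, log and photograph each specimen. Send fresh and lightly fixed material for freezing. For heavily fixed material, offer beta-galactosidase immunostaining.

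3. Fix fresh samples in cold 2% PFA, starting at 15 minutes for organoids, 30 to 60 for embryos and 60 to 120 for 3 mm organ slices. Glutaraldehyde at 0.2% preserves activity well but can compromise antibody staining.

4. Sink in 30% sucrose, freeze in OCT and cut 10 µm serial sections, alternating slides for X-gal, antibodies, H&E and reserves at −80°C.

5. Stain at 37°C and pH 7.4 for two hours to overnight, using 1 mg/ml X-gal, 2 mM MgCl2 and 5 mM each of potassium ferricyanide and ferrocyanide. Include positive and negative controls every run, since kidney, gut and macrophages give background. Postfix and counterstain with nuclear fast red.

6. Postfix prestained specimens and use a wax cycle without xylene, which can leach the blue. For embryos around E11.5, go from 70% ethanol through 80%, 95% and three changes of 100%, then paraffin:alcohol at 50:50, 80:20, 90:10 and 100:0, for 20 minutes each. Preferably dewax and mount without xylene too. Embed organoids in agarose first. Warn users that unstained interiors may reflect poor penetration. Section E11.5 liver before reporting it negative, since its colour and position beneath the heart may hide staining in whole mounts.

7. Scan at 20× or 40× with fixed settings, using chromogenic antibody detection. Deliver original scans, control images and a short interpretation.

Before launch, practise handling on wild-type tissue and use lacZ-transfected cell pellets to compare fixation times and check that the blue survives processing. Then use the scarce positive tissue to validate both routes and each antibody, banking spare sections as controls. Require the expected pattern and acceptable background across three runs and two operators. For founders, always test a few sections before committing the rest.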